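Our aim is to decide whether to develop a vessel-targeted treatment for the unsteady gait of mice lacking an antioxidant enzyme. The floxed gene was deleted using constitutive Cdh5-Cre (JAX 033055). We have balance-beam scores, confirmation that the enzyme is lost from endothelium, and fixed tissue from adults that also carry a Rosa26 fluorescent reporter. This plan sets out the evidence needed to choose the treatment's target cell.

We will first test whether the defect could be neuronal. Besides endothelium, this strain recombines almost all dorsal root and nodose sensory neurons, probably during embryonic life, although sympathetic stellate neurons escape. A vascular treatment could therefore miss the responsible cells.

We will count reporter-positive cells among NeuN-stained dorsal root ganglion neurons and check neuronal enzyme loss directly, because alleles recombine differently. We will then repeat the deletion with Tie2-Cre, which spares those neurons, confirming endothelial loss. Persistent unsteadiness would support vascular targeting. Normal gait would implicate neurons, although endothelium might still contribute.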